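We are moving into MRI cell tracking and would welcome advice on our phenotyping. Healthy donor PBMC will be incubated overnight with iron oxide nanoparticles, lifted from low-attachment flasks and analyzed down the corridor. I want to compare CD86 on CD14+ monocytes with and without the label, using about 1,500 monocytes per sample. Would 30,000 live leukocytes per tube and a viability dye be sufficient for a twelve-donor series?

That would be enough only if CD14+ monocytes make up 5% or more of the labeled harvest, so find out before starting the series. A different label gives reason for care. When human PBMC undergo a particular overnight perfluorocarbon treatment and are then transported, their CD11b+CD14+ fraction ends up roughly ten times below that of unlabeled cultures, with viability preserved. This does not establish anything about iron oxide or unshipped cells, but leave room for a drop until you know.

Set up two cultures per donor that differ only in the nanoparticles, and lift them in exactly the same way. Take one donor through the procedure ahead of the others.

Stain both harvests for viability, CD45, CD11b, CD14, HLA-DR and CD33, plus your CD86. Add a known number of counting beads to a known portion of each.

For now, set the stopping count to your target divided by one twentieth of the unlabeled fraction. With a baseline of, say, 10%, that is 1,500 ÷ 0.005, or 300,000 live CD45+ singlets. Even with that many events, the cells still in the CD14 gate might have atypical CD86.

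The deciding measurement is the absolute number of live monocytes, gated through CD45, CD11b, HLA-DR and CD33 with CD14 ignored. Keep the scatter gate wide, since iron uptake can raise side scatter. Multiply the ratio of monocyte events to bead events by the beads added, and scale to the full harvest. Neither total CD11b+ nor CD11b+CD16+ percentages can replace this number.

Should the counts match, verify that in a few more donors and continue, reading CD86 from the broader gate if CD14 has dimmed. Should the labeled count fall short, scale your cultures to the actual yield. The first thing to test, with no promise of success, is rinsing the flask with cold EDTA, pooling the rinse and counting again.

Hold the other eleven donors until you have that first pair of counts.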